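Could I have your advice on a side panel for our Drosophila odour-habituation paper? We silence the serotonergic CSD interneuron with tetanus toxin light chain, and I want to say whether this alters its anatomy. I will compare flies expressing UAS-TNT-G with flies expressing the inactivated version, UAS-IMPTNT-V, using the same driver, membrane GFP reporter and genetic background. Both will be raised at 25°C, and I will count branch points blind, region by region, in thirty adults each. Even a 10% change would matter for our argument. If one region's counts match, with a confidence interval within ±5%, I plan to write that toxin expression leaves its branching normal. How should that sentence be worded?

Your counting design is strong. Blinding limits scoring bias, and the shared driver, reporter, background and temperature remove the obvious sources of spurious differences. An interval within ±5% would exclude the 10% change you care about, so this would be real evidence of equivalence, provided each fly counts as one observation. Regions can respond differently, but that is handled by naming the one you measured.

The harder issue is what the two groups would be equivalent to. IMPTNT is the appropriate control for synaptobrevin cleavage, because it supplies nearly the same protein without effective protease activity. Your sentence, however, concerns toxin expression and normal branching. Both groups express a foreign light chain, presumably while the arbor is developing. Any effect of that protein that does not require cleavage would appear in both and cancel, as could an effect of residual activity in the inactivated version. If both raised branching by 15%, you would obtain a beautifully tight match between two abnormal neurons.

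I have no grounds to say that this happens in the CSD neuron, and the inactive protein may well be harmless. But your argument depends on changes too small to recognise by eye, and neither group tells you the unperturbed count. More flies of these two genotypes would not help. Animals carrying only the driver and reporter would supply that baseline for the cost of one more cross and its tracing. One fewer UAS transgene could make their GFP somewhat brighter, though that should matter little where fine branches are clearly resolved.

Write: "Branch counts in region X were equivalent, within ±5%, between CSD neurons expressing active and inactive tetanus toxin." Add a background-matched driver-plus-GFP group, raised and scored blind alongside them, and say "normal" only if the TNT flies also match it within that margin. An effect shared by both toxins is an unproven risk, but I am sure the present comparison cannot exclude it.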